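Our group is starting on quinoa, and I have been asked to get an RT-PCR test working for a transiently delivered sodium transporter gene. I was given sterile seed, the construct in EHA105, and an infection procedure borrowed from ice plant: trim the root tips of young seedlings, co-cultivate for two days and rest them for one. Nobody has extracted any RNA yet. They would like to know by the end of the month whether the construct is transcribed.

My first decision is which organ goes into the tube. I am tempted by the trimmed root, but in young ice plant this strain expresses mostly in cotyledons and leaves roots unstained by GUS, even though trimming improves the overall rate. So I cannot choose tissue by the position of the wound. Doing so might make a working construct look dead.

Cotyledons are my best guess, but the ice plant evidence is narrow and quinoa needs its own map. I will start by delivering intron-containing GUS with our strain and promoter, since the bacteria cannot splice it. After recovery I will stain entire seedlings and score cotyledons, hypocotyls and roots separately.

Then I will harvest only the organ that stains most reliably, blotting and freezing it straight away. Pool size will be target mass divided by that organ's mass per seedling, within the column's limit. I will include a plant reference transcript, a no-RT reaction and a plasmid control. If the reference alone comes up from cDNA, I will revisit the staining before redesigning anything.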